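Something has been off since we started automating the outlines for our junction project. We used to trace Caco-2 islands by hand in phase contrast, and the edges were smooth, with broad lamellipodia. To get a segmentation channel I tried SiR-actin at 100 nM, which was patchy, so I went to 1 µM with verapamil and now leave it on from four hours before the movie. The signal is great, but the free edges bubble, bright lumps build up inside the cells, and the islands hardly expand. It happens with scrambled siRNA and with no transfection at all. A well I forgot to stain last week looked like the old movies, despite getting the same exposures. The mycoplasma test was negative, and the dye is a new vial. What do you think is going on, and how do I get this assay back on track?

The staining mix is almost certainly responsible. Your unstained well behaved normally under the same exposures, and untransfected cells are affected too. I'd consider three causes, in this order:

1. SiR-actin is probably stabilising the actin. It is a tightly binding jasplakinolide derivative, and hours at 1 µM, with efflux blocked, can produce aggregates, blebs and stalled lamellipodia. Removing it is the fix, as even 100 nM isn't reliably harmless over hours.
2. Verapamil may contribute directly, since it also blocks calcium channels. Caco-2 cells express plenty of P-glycoprotein, which probably explains the patchiness at 100 nM, but you can drop verapamil along with the probe.
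3. Exciting the dye may add phototoxicity, which an unstained well can't exclude. Lower power and longer intervals would reduce that.

To keep your segmentation channel, try SiR-XActin, a different compound that binds much more weakly and perturbs actin less. Add 0.5 to 1 µM about two hours before the movie, without verapamil, and leave it in, because it washes out quickly. Caco-2 cells may pump it out too, so check that labelling is even.

Since you only need outlines, you could also return to phase contrast and automate that. Train ilastik or a small U-Net on perhaps 10 to 20 varied frames, using your old hand tracings as labels. Test it on separate movies, checking particularly that it captures thin lamellipodia.

If neither is accurate enough, try CellMask Deep Red at about 1:1,000 for ten minutes and wash, accepting that it internalises over hours. For long movies, a stable GFP-CAAX line is better and also outlines cell contacts. Cytoplasmic dyes can be pumped out by Caco-2 cells, so they may be patchy too.

To confirm the cause, run one plate with matched DMSO, verapamil alone, 1 µM SiR-actin alone and the full mix, all in phase contrast, plus the full mix with your usual fluorescence exposures. Damage without excitation means the mix itself is harmful, and the verapamil well shows its share. Use freshly plated cells, as SiR-actin washout may be slow, and accept any replacement label only if edge shape and island expansion match unstained wells over a full movie.

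I'd repeat any siRNA comparisons made with the mix, because stabilised actin could mask or exaggerate junction phenotypes. For actin and junction detail, fix at the end and stain with phalloidin and anti-ZO-1 or anti-E-cadherin.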